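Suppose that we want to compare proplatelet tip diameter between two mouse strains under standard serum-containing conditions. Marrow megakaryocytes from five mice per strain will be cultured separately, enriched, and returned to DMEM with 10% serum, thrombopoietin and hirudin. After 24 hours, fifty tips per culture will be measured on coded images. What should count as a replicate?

Observer bias is the familiar objection, and coding the images answers it.

Before counting replicates, consider that growth conditions persist into a terminal step, where continued cycling can reduce the number of cells taking part. Removing serum just after enrichment can raise proplatelet yield, probably by G1 arrest, although laboratories disagree and a yield study should test it locally.

That matters when the aim is more responding cells. Here the aim is shape in serum, and starvation itself makes tips smaller and more numerous. The usual medium is therefore correct, and the cultures can proceed unchanged. Average the fifty diameters for each mouse, and compare the strains with five replicates each.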